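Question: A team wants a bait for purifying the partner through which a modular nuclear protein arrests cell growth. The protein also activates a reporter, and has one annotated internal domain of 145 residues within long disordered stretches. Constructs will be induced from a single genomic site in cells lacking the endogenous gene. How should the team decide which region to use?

Model answer: Masking by the cells' own protein is no concern, because its gene is absent.

The harder problem is testing a big block embedded in uncharted sequence. Cutting out any such block tests both its contents and its surroundings' tolerance of the cut. If arrest arises in a nearby disordered stretch, a domain deletion could abolish it, and the team would fish with the wrong bait and catch irrelevant partners.

An intact neighbour can be inactivated even when expression and reporter activation are preserved, so two finer series are needed. Nested truncations from both ends should identify the smallest arresting fragment and show whether it needs the domain. End-to-end deletions of 10 to 25 residues, spanning the domain and both flanks, should identify what the full protein requires. Required segments then receive same-length scrambled replacements, with arrest and activation scored separately; tolerance indicates a probable spacer for that activity. The bait should be the smallest active fragment, provided that it includes the segment whose sequence matters for arrest.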